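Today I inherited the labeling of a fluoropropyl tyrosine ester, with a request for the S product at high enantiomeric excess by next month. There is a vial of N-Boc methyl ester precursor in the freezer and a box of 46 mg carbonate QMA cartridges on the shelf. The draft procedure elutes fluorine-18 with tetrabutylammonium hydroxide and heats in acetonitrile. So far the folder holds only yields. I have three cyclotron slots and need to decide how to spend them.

The usual move would be to swap hydroxide for tosylate and condition with bicarbonate, but I would probably still get nearly racemic product. Tosylate drives the resin's basic anions into the vial, and bicarbonate leaves that eluate more basic than a water rinse would. A Boc methyl ester gives up its alpha proton too easily for the swap to help much.

So my first job is ordering the N-trityl tert-butyl ester, which should hold its configuration almost perfectly even with hydroxide. Boc with tert-butyl is my fallback, at a noticeable cost in enantiomeric excess (ee). I must ask whether they really need a methyl ester. If so, I will have to validate a trityl version or esterify after labeling.

Before using a slot, I will get a racemic standard to separate on chiral HPLC and measure the precursor. From the areas, ee = 100 × (S − R)/(S + R). Without that baseline, I could blame labeling for poor starting material.

On the day, the cartridge gets 2 mL of water and nothing else before trapping. I will follow with 0.5 mL of anhydrous methanol, then elute using 4 mg of tetrabutylammonium tosylate in 0.5 mL of methanol. Drying takes 5 minutes at 60 °C with vacuum and argon. The precursor goes in with 0.5 mL of anhydrous acetonitrile, for a first attempt of 5 minutes at 85 °C.

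Then I measure product ee. Should the ester peaks overlap, I will hydrolyze for 10 minutes in 6 M HCl at 120 °C, neutralize, and switch to a teicoplanin column, carrying a standard of known ee through as a control.

Any conditioning ideas can be tried cold on spare cartridges, by reading the pH of 4 mg of tosylate salt in 0.5 mL of water going in and coming out. A nonbasic counterion would need its yield checked too. Those readings cannot establish ee, and the precursor ranking is only approximate, so my remaining slots go to confirming the chiral result.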